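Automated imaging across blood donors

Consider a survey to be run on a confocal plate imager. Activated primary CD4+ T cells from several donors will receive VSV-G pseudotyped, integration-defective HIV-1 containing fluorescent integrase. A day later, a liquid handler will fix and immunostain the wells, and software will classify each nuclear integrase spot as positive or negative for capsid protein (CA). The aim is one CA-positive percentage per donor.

An antibody signal reports only the antigen that the antibody can reach, and in activated T cell nuclei most CA is out of reach. With routine staining, the software will therefore call CA-bearing complexes negative, however bright the cytoplasmic particles in the same well.

Efficient detection takes the capsid-binding drug PF74 together with methanol. A plate protocol developed on HeLa-derived TZM-bl cells may include just one, since either works there. Program the handler to deliver 15 µM PF74 from 22 to 24 hours after infection. Follow with 4% formaldehyde for 15 minutes, 0.5% Triton X-100 for 10 minutes and ice-cold methanol for 10 minutes, then the antibodies.

Give each donor DMSO wells too. Their glass-bound virions set the intensity scale, and their integrase counts per nucleus show whether the drug has removed spots. Because PF74 can shift and open capsids, any measurement of position, integrity or exposed DNA requires drug-free wells. Run the CA classifier on the doubly treated wells.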